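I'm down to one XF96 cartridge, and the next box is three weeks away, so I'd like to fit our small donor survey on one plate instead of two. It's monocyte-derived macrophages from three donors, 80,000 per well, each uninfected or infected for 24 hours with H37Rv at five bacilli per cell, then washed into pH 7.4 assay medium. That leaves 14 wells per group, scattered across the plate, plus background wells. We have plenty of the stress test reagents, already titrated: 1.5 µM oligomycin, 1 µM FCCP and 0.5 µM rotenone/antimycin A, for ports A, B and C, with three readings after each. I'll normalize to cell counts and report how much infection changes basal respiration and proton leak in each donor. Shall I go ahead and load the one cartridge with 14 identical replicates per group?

Six groups of 14 use 84 wells, leaving ample room for background wells, so one plate is enough. Scattering the groups protects against position effects, the reagents are titrated, and cell counts address losses caused by infection. The bacilli consume oxygen too, but at five per cell, followed by washing, their direct contribution should be small.

The less secure step is the subtraction. Basal respiration and proton leak are both calculated by removing the rate measured after rotenone/antimycin A, on the assumption that this final rate represents nonmitochondrial consumption throughout the run. Infected macrophages can consume appreciable oxygen through NADPH oxidase and other enzymes, and that activity need not stay constant through successive exposures to oligomycin and FCCP. If it rises, too much is subtracted from the earlier readings. Proton leak, being a small difference, could be badly underestimated or even turn negative, and an error confined to infected cells would look like an effect of infection. This is a risk rather than a prediction, but 14 identical wells would all share it, with no cartridge left to investigate.

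Neither reported quantity requires FCCP, so omitting it removes one possible provocation and shortens the run at no cost to the stated aim. There is also replication to spare. Seven wells usually give a serviceable group mean, and any general conclusion is limited more by having three donors. Half the wells can therefore supply a nonmitochondrial rate from cells that have seen no earlier inhibitor.

Load the one cartridge, but split each group into two scattered sets of seven. Give one set oligomycin from port A and the other assay medium, then give both rotenone/antimycin A from port B, with three readings after each injection. Take basal respiration from the medium set and proton leak from the oligomycin set, treating leak as uncertain in any group whose two final rates disagree. Confidence is high that this is the safer use of the last cartridge, even though the standard sequence might have proved adequate.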